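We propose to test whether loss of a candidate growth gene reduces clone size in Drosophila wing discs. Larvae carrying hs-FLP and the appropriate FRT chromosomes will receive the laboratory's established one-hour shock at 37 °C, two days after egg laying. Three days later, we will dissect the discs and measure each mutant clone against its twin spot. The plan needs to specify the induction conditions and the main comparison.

Induction will follow the established 37 °C protocol.

Pulse temperature becomes a concern when an experiment depends on cells responding within minutes of one another. For example, in late third instar hsp70-CycE; SuUR salivary glands, 37 °C staggers entry into S phase, and 30 minutes at 35 °C is the better way to obtain early replicating nuclei 70–90 minutes afterward.

The present measurement has no such requirement. Recombination leaves a permanent, heritable change, which we will score three days after the shock. An hour or so of variation in onset is small against that period. Moreover, a mutant clone and its twin spot arise from the same division, so they have exactly the same time to grow. Lowering the temperature could reduce the number of clones without improving the comparison.

We will calculate the ratio of clone area to twin-spot area, average it within each larva, and compare it with the ratio for a control FRT chromosome. Both genotypes will be shocked side by side for one hour at 37 °C.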